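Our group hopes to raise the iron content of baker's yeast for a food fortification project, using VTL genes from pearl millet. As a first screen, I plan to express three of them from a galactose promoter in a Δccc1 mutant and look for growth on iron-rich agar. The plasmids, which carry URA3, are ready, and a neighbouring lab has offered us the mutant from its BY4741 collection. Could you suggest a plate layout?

Change the host before you pour any plates. I would start with DY150 Δccc1, from the W303 lineage, because plant VTLs that protect this strain from iron can leave the BY4741 mutant looking no better than vector. With the offered strain, you could discard a useful gene however many replicates you ran. The basis for this advice is small and comes from legumes. You can test it for millet by running both hosts, but reject nothing on BY4741 alone.

Give each millet construct one row of fivefold dilutions. Add rows for wild-type DY150 with vector, the mutant with vector, and the mutant with Arabidopsis VIT1, plus a proven VTL if available. Use synthetic galactose agar without uracil, in pairs with no added iron and 5 mM FeSO4. All rows should grow on the first plate. On the second, look for candidates that outgrow the suppressed vector-only mutant, even modestly.

Then measure cellular iron in the promising strains, and again in your baking strain. Tolerance could also come from pumping iron out of the cell, which would defeat your purpose.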